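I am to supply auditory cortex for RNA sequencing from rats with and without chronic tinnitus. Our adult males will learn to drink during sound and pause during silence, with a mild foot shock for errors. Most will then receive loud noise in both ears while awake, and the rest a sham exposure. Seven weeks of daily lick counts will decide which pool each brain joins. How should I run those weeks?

My pools depend on those labels. Switching off the shock to protect the signal is tempting, but tinnitus-like licking survives weeks of mild, capped, intermittent shock in many rats while shams stay suppressed. In spaced, shock-free sessions, even shams exceed the baseline cutoff, though few animals support that.

I'll keep each rat's training current, shocking at most half of silent licks, up to ten per session. Shams get identical rules and dates. If they stay within the baseline cutoff, I'll use it to assign brains in weeks five to seven. Otherwise, I'll assign against the time-matched shams' range.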